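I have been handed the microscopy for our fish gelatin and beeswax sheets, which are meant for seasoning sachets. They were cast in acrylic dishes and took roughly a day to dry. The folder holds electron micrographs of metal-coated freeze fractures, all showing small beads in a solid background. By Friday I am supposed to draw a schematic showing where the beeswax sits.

What can I honestly draw so far? I can put some beads in the middle. I cannot fill in the margins, because these pictures mostly record the shape of the break, and a waxy skin could merge into the gelatin without a seam.

I need the wax to carry a color. Today I will mix Sudan III into it, emulsify, and cast on our normal schedule, along with a sheet without wax. Spare emulsion can stand at the drying temperature until the sheets are done. A red cream would warn me of separation, though it would not excuse me from checking the dish side.

The deciding job is viewing cross-sections at about 200× under differential interference contrast. Does either margin have a red band that the blank lacks? I will also scan several patches of each face by electron microscopy, near 2000×, for waxy crust.

If bands accompany the beads, I will draw both. I will draw an even scatter only if dye spans the thickness and the faces agree. Hidden layers are thinly documented, so I should be ready for either answer.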